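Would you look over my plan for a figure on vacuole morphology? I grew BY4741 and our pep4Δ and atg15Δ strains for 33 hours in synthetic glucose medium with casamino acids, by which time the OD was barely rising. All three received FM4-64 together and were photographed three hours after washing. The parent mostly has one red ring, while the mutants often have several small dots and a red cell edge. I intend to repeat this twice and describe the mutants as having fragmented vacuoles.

Calling this fragmentation could turn late dye delivery into a structural defect. The red edge tells you that some FM4-64 has yet to leave the plasma membrane, so the dots may well be endosomes. Your three hours is sensible for an early stationary parent, which needs far more than the log-phase half hour. Both mutants, though, transport dye more slowly still at this age.

Before making replicates, find a chase for each mutant. Use 2 µM dye for five minutes, keeping the cells in their own cell-free culture supernatant from pulse to imaging, and inspect them at three, four and five hours at 30 °C. Count rings, dots and stained edges, always with a brightfield image alongside. One large vacuole in a cell with scattered red dots argues against fragmentation.

For the figure, use each strain's earliest trustworthy time and start the slower ones sooner, so that all are photographed at 33 hours. Put BY4741 through the longer wait too.

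Evidence here is thin, and even five hours may fail. If so, judge morphology by brightfield or a validated marker, and give the percentage of incompletely stained cells.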